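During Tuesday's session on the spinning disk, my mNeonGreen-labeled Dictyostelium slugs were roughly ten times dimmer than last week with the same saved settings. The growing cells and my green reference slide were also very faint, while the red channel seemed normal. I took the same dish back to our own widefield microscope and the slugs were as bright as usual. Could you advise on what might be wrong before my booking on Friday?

The fault is in the spinning disk's green light path, most likely its 488 nm excitation. Your slugs are fine. In order, I'd suspect:

- The 488 laser is weak or poorly coupled into its fiber, which needs staff realignment or servicing.
- The wrong emission filter or dichroic is in place, and needs restoring. Saved settings won't notice a physical swap.
- Someone edited the underlying channel definition, so compare last week's metadata and reset any differences.

Send the facility your comparison images today and ask them to measure 488 power at the objective. Low power points to excitation, while normal power points to the emission side.

Have them recheck your slide before you starve cells on Thursday. If it's still faint, book another confocal or use your widefield with deconvolution.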